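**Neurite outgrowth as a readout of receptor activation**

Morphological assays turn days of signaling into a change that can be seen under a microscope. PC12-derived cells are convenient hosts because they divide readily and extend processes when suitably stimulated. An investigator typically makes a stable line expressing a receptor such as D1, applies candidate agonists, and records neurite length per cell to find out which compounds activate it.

Before relying on a vehicle control, ask whether the host makes the receptor's ligand. PC12-derived cells secrete dopamine, and those expressing D1 form neurites unprompted, even as stable lines. This background narrows the window for detecting an agonist and may conceal its effect.

The solution has two phases. During expansion and plating, occupy the receptor with 10 µM haloperidol. One day after plating, wash the antagonist out well and suppress the dopamine supply instead, using 10 µM reserpine. The second drug is essential because unblocked cells otherwise start extending neurites again. Keep it in agonist and vehicle wells for the full 48–72 hours, and take the difference between them as the response. Recovery of outgrowth with 10 µM SKF81297 shows that the low baseline is not merely toxicity.

Self-stimulation is an inference from drug effects in one engineered line, so regard these concentrations as provisional. With another receptor and host, begin by testing whether an antagonist lowers the baseline. Hosts that do not make the ligand should need neither phase.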